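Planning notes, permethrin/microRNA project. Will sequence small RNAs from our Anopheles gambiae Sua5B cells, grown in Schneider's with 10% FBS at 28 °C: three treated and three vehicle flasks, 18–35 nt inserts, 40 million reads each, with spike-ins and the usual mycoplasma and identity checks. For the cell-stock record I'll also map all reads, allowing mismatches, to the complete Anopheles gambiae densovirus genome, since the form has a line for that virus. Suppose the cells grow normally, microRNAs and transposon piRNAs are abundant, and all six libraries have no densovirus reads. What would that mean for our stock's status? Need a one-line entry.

My first impulse is to write "densovirus-free", since 240 million reads without a hit sounds decisive. Failed libraries wouldn't explain it, given abundant microRNAs and piRNAs, and my size range covers both siRNAs and piRNAs. Strain divergence is a poor explanation too, because mapping to the whole genome with mismatches should catch conserved stretches of any close variant.

Normal growth tells me very little, though. This virus can persist without obvious damage, and Sua5B is the very line it was originally found in. Unless our stock has lost it somewhere along the way, I should expect it to be there. That makes a negative surprising enough that I need to ask whether infected cells could give me these same libraries.

I think they could. The genome is single-stranded DNA, replicated in the nucleus, and my preparation never samples it. I would only see viral transcripts that had been cut into short, ligatable pieces. Unlike an RNA virus, a densovirus has no obligatory double-stranded RNA replication intermediate for Dicer-2 to process. Overlapping transcripts or hairpins might supply some, but I can't assume that for this virus in these cells. Transposon piRNAs show that the pathway handles its usual substrates, without showing that it takes up viral RNA. I would expect a few breakdown fragments from heavy transcription, so zero reads does count against a very active infection. It says much less about a quiet one, and the spike-ins only measure recovery of small RNAs already present. All six flasks would share that blind spot.

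I'm confident this result can't certify the stock as clear, and carriage remains a real risk. I'll run one densovirus PCR on DNA from the stock, with positive and no-template controls. Until then, the entry will read: "AgDNV status undetermined: no reads in six small-RNA libraries, which does not exclude infection in this known carrier line; DNA PCR pending."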